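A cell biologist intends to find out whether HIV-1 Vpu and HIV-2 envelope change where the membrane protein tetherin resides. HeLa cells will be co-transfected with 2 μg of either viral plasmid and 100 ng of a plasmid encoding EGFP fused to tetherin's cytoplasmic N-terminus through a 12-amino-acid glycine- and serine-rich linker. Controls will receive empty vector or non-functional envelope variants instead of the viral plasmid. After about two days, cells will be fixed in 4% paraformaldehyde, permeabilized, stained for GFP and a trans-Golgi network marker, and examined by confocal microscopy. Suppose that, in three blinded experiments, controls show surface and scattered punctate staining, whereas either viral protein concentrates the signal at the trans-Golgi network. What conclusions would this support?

The informative comparison is between cells expressing the same tetherin reporter with and without a functional viral protein. Empty vector establishes the reporter's usual distribution, while the non-functional envelope variants show that merely expressing an envelope protein is insufficient to move it. The twentyfold excess of viral plasmid means that most GFP-positive cells should also express the viral protein, and agreement across three blinded experiments argues against selective scoring.

EGFP is bulky and sits near tetherin's cytoplasmic sorting signals, so could it cause the accumulation? If the tag trapped tetherin in the trans-Golgi network, it would do so in the controls too. Instead, the identical fusion reaches the surface and scattered puncta, as expected for tetherin cycling between the plasma membrane and internal compartments. The flexible linker also reduces steric interference. The tag would have to create a new response to two unrelated viral proteins while leaving baseline localization apparently normal, which is implausible.

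The results therefore support the conclusion that HIV-1 Vpu and HIV-2 envelope each redistribute tetherin from its surface and punctate locations to the trans-Golgi network in HeLa cells, and that envelope must be functional to do so. The images establish where tetherin accumulates, leaving open whether it is retained on its way out or during recycling. This shared relocation is consistent with both proteins counteracting tetherin by keeping it away from sites of virus budding.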